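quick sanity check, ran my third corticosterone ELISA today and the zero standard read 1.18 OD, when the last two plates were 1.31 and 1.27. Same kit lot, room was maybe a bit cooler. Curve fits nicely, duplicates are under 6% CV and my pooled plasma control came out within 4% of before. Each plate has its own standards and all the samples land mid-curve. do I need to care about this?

No, that plate is fine to use. The zero is only about 9% below your earlier plates, and a cooler room could easily do that by slowing binding and color development. Each plate's own standards correct for the shift, and your pooled control agreeing within 4% shows that they did.

For the next run, give the reagents at least 30 minutes to reach room temperature, keep the substrate timing consistent, and log the zero OD alongside the pool value. I'd only investigate if the zero keeps falling over several plates or the pool drifts more than about 15%, starting with the conjugate's age and storage.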